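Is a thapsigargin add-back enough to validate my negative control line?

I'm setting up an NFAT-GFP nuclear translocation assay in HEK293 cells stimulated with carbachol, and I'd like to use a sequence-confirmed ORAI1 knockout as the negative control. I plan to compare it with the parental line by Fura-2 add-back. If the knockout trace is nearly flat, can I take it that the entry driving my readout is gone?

Yes. NFAT nuclear translocation in HEK293 cells needs ORAI1-mediated entry, and after ORAI1 knockout a nearly flat add-back correctly predicts its loss.

The time to distrust a flat trace is when you are drawing conclusions about Ca2+ oscillations. A pore mutant such as ORAI1-E106Q can wipe out the add-back and leave HEK293 cells spiking, even though it largely stops spiking in HSG salivary cells. People asking that question need to see their cells run down like a 5 µM Gd3+ or ORAI1/2/3 knockout control before claiming full block. You are scoring NFAT in an ORAI1 knockout, where any spikes supported by ORAI2 and ORAI3 don't change the prediction.

Load both lines with Fura-2, apply thapsigargin in Ca2+-free buffer, wait for the release transient to subside, and restore 2 mM Ca2+. Both lines should release stored Ca2+, and the parental line should show a clear rise on re-addition. If the knockout stays nearly flat at that step, use it as your negative control and start the translocation assay.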